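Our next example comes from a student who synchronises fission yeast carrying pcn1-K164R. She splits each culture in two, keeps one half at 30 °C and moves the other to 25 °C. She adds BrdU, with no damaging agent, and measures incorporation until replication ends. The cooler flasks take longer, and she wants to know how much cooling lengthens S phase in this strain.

You may remember that comparing K164R with wild type exaggerates what modification does. The clamp seems partly defective: deleting Rad18 doesn't reproduce its bulk slowing, and deleting either ligase, Rad18 or Pli1, doesn't reproduce its Polε loss. Removing ubiquitylation more subtly delays late regions, reduces loaded PCNA and leaves gaps. Labs disagree here, so test ligase deletions before making such claims.

But her flasks share one genotype, and only temperature differs. She should simply normalise each curve to its plateau, measure the duration of its rise and compare the paired halves.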